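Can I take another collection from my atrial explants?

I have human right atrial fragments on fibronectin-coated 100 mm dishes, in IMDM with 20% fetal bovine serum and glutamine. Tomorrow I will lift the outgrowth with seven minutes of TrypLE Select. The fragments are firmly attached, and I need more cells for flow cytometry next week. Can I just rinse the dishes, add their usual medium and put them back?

Best answer: Yes, rinsing and refeeding should be all you need.

The time to worry is when explants are harvested repeatedly in serum-free medium. A short TrypLE exposure appears able to strip the fibronectin, and a defined medium may supply nothing to replace it. Cells then keep emerging but cannot grip the dish, so later collections can shrink severely. Those cultures call for fresh fibronectin at 10 µg/mL after each harvest.

Your medium contains 20% serum, which brings its own attachment proteins, including vitronectin and fibronectin. They adsorb to the plastic when you refeed, so a separate coating step is unlikely to add anything.

Rinse with calcium- and magnesium-free saline, then incubate with TrypLE at 37°C until the outgrowth lifts, stopping by seven or eight minutes. Dilute and collect the cells. Wash out the remaining enzyme gently enough to leave the fragments in place, and add your usual medium. Look for spreading cells during your routine checks, and collect again near confluence, probably in about a week.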